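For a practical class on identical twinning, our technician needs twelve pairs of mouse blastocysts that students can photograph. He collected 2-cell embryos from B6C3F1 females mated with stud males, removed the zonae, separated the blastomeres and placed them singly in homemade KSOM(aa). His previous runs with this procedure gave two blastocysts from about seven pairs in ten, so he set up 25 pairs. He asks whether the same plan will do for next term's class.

Keep the medium and set up the same number next term. At his usual rate, 25 pairs should give about 17 complete sets of twins, which leaves a sensible margin over twelve.

The time to distrust KSOM(aa) is when the separated blastomeres come from parthenotes. Those can develop very poorly even though whole parthenotes and split fertilized embryos do well in the same medium. Such work calls for starting with a single-step human IVF medium and measuring yield on the split parthenotes before choosing numbers.

His embryos came from matings, so that combination is absent. KSOM(aa) is adequate for bringing fertilized halves to blastocyst, and his estimate comes from the very kind of embryo he will use again. The blastocysts may contain fewer cells than they would in a clinical medium, but that does not matter for photographs of twinning.

He should keep sisters in labeled neighboring wells, inspect them after about 72 hours, and note how many pairs contain two blastocysts, as he normally would. No comparison of media is needed.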